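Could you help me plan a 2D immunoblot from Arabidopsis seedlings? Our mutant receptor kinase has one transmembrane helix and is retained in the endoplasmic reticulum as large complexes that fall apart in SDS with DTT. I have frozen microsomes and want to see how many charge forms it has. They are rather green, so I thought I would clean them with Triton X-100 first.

Rinse those microsomes only in detergent-free buffer, even if they stay green. Triton can drive anchored, disulfide-linked aggregates into bigger clumps that withstand focusing buffer, leaving your kinase at the bottom of the tube. Dissolve the drained membranes straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, allow an hour at room temperature, and clarify. This advice rests on limited yeast evidence. Before adopting any wash for plants, compare washed and unwashed aliquots by blotting matched shares of each extract and its final pellet.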